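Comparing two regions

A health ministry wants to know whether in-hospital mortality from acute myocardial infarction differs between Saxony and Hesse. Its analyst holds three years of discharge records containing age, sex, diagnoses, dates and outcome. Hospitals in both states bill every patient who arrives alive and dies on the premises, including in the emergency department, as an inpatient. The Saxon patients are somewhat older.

Before comparing rates, ask whether a patient who dies soon after arrival would enter both datasets. Comparisons become biased when one system bills that death as an outpatient visit and the other as a stay, because the more complete recorder appears worse. Here both states count such patients as inpatients, so the conventional calculation is appropriate.

For each state, divide in-hospital deaths within 30 days by all inpatient infarction cases, using the same diagnosis codes and transfer rules. Keep same-day stays. Removing them would discard a substantial share of deaths, including some that reflect early care, without correcting anything.

The known difference is age. Calculate mortality within each age and sex group, multiply each rate by that group's share of the pooled patients, and sum the products for each state. Report the two standardized rates and their ratio with a confidence interval. Repeat within ST-elevation infarction to examine case mix.

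Interpret any gap cautiously, since severity, coding, length of stay and deaths before reaching hospital may differ even where care is equally good.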